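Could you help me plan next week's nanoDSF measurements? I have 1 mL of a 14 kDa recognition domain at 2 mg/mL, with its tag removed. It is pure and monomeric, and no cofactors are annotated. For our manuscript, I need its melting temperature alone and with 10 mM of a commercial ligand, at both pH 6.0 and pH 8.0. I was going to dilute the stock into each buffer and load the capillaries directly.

Compare untreated samples with samples in which both protein and ligand have been treated with Chelex. Proteins without annotated cofactors can still acquire stabilising metal, and a ligand containing just 0.1 mol% would add 10 µM. Direct loading would hide both contributions.

First, save half of each stock. Wash the alkaline resin with assay buffer until the pH holds, then gently mix protein, ligand and buffers individually with about 50 mg/mL for one hour. Remove it, work in metal-free plastic, and measure pH and protein concentration again.

Next, run treated and untreated material, with and without ligand, at both pH values. Triplicates make 24 capillaries, all at one protein concentration and ramp. Histidine binds metal better above roughly pH 6.5, so the acidic result cannot stand in for the other.

No typical effect size is established, so judge Tm(untreated) − Tm(treated) against your scatter. Verify a clear difference by matching it with 1 mM EDTA, showing that retreatment does nothing more, and reversing it with one equivalent of the suspected metal, such as zinc.

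Publish the treated baseline and Tm(treated, with ligand) − Tm(treated, alone), describing the treatment.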